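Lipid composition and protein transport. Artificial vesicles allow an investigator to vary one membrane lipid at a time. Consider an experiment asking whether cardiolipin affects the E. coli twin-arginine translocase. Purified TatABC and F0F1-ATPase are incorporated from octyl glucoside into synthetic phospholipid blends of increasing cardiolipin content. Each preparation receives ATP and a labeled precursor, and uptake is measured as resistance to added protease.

Every blend also needs the E. coli glycolipid MPIase, or the whole series will be essentially inactive. Prepare matching donor liposomes with purified MPIase and dioleoylglycerol, each at 25% of phospholipid. Fuse one part donor phospholipid with four parts proteoliposome phospholipid through three rounds of freezing, thawing and sonication, leaving 5% of each, and extrude. Report protected protein over input, including full-length precursor, since signal cleavage may not occur. This approach rests on one laboratory's work, so verify it in your blends against donors lacking only MPIase.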